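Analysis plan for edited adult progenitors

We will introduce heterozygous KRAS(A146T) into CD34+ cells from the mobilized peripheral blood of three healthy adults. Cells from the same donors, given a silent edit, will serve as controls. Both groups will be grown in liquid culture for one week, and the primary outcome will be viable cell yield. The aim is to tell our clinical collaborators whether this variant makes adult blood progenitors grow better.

The usual analysis compares yields in one rich cytokine cocktail, but the cocktail can decide which genotype comes out ahead. In iPSC-derived blood progenitors, heterozygous KRAS(G13C) cells cycle more and die less than isogenic wild type in SCF plus FLT3L, yet yield fewer cells when IL-3 is present. Results differ between labs, and our allele and material are different, so we will measure the direction without assuming either one.

1. Divide each donor's variant and control cells among SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3. The first two media matter most, because they differ only in IL-3. Start with 50 ng/ml each of SCF, TPO and FLT3L, and 10 ng/ml IL-3.

2. Seed 4,000 cells per well in 48-well plates, running each donor as an independent experiment. Include replicate wells to allow for poorer viability and more scatter in lean medium.

3. On day seven, count viable cells by flow cytometry with counting beads.

4. Measure cycling with EdU and a DNA stain, and death by sub-G0/G1 fraction and Annexin V/7-AAD. BCL-xL will not serve as a survival endpoint, since surviving cells can express more of it without their population surviving better.

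5. For each donor and medium, divide the mean variant count by the mean control count. Summarize the log ratios across donors with two-sided confidence intervals. Do not pool media, because opposite effects could cancel.

6. Check whether the ratio consistently moves from one side of one to the other when IL-3 is added to SCF/FLT3L. Describe a reversal only if it does, and otherwise state the direction measured.

Our collaborators will receive three separate seven-day yield ratios, each labeled with its cytokines and accompanied by its own cycling and death results.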